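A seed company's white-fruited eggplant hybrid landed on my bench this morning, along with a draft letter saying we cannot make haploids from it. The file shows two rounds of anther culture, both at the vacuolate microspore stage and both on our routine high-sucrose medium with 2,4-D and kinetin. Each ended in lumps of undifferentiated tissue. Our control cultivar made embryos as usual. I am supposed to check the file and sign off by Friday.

I can't sign yet. Both rounds asked the same question, and the control shows only that our medium suits the control. A hybrid that calluses here might make embryos directly on half-strength MS with vitamins, 1.5% sucrose and 2 mg/L zeatin riboside, set with 7 g/L Gelrite. I'll request about a month to run that beside our routine medium, using 45 staged anthers apiece across three dishes and keeping separate embryo and callus tallies. Success is uncertain outside the one family behind the recipe, but abandoning the hybrid untested would be premature.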